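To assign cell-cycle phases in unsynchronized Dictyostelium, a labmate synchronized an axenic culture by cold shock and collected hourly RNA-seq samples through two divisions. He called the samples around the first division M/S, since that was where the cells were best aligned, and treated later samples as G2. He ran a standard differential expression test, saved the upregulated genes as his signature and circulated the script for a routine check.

The weak point is the sample labels, which are likely to be nearly the wrong way round. The first division, at 2–3 hours, is well synchronized but reproduces little of the M/S expression of undisturbed cells. Expression also runs ahead of visible division, so the 3-hour sample is already rich in G2 growth transcripts. The usual M/S markers tend to reach their maximum at 5–7 hours, before the second division near 8 hours, in samples he called G2.

The essential repair is to relabel 5–7 hours as M/S, take 3 hours as the reference and keep 0–2 hours out of the test. He should then confirm those provisional choices.

First, he should rewrite each reliably detected gene's profile as percentages of its total normalized expression. Genes whose highest value is more than 1.5 median absolute deviations above their median go into bins by peak hour.

Next, he should cluster the unsynchronized cells without using his signature and extract markers, for instance at AUC above 0.8. He is looking for one cluster enriched for cytokinesis and another for translation and oxidative phosphorylation.

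He should then test every marker set against every bin with a hypergeometric test, counting only genes measured in both datasets. These overlaps decide the windows. Gene function cannot decide them alone, because some replication and mitosis genes also peak at 1 hour.

Finally, he should keep genes that peak within the M/S window and are significantly elevated over the reference. The signature should climb before the second division, decline afterward and not consist largely of ribosomal genes.

High scores will probably cover late G2 as well and need not mean active division. The evidence for these hours is limited, and other strains, media or synchronization methods need their own windows. Matching the clusters he used is circular, so a PCNA reporter is the better validation.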